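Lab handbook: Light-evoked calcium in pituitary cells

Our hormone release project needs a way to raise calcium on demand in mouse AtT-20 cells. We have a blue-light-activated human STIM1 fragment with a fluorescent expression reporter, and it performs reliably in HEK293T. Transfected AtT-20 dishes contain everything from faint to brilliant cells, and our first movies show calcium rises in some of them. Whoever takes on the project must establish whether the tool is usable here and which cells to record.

Do not pick cells for their brightness. The fragment depends on the host's Orai channels, and its effect can shrink as expression rises, however uniform it looks in HEK293T. This is known from a single β-cell line, and the mechanism is untested, so find out whether it applies here. Steps 1 and 2 matter most.

1. Transfect the actuator alone and, in parallel, actuator plus human Orai1 on one transcript. Supplying the channel can make responses largely independent of expression. A Drosophila actuator with Drosophila Orai is a faster alternative, but mixed human and fly pairs fail.
2. Record the entire brightness range, keeping barely positive cells and nonresponders. The faint cells may be your best performers.
3. Collect a baseline with a red calcium indicator and a near-infrared reporter, so that imaging does not trigger the tool. With Fura-2, take resting calcium from the first ratio frame, because ultraviolet light activates LOV2-based actuators within seconds.
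4. Compute (F − F0)/F0, with F0 as the baseline, or the ratio change. Use one fixed time so that cells are comparable. Begin near 100 seconds after light onset, or 15 seconds for the fly pair, and adjust from your traces.
5. Graph response against reporter brightness and look at the shape. Test the correlation two-sided, since it could run either way.
6. Graph resting calcium against brightness, because a raised F0 reduces the normalized response. Check separately for leak by scoring nuclear NFAT in cells fixed in darkness.
7. If responses decline, adopt the channel construct or reduce expression. Verify that added channel restores responses in bright cells, and accept a flat plot as success. Use modest doses, since the fly pair becomes leakier with expression.

For projects about the cells' own Orai, titrate the actuator instead, because added channels would change what you are measuring.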